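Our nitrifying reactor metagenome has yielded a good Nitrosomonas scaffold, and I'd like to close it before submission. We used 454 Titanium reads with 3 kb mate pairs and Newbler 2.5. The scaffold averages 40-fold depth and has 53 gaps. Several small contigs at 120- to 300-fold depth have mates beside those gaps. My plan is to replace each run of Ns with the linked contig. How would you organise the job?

Align before you replace anything. Newbler contigs may share hundreds of bases with their neighbours, which direct insertion would double. Your deep contigs are also probably collapsed repeats, whose outermost bases can come from a single one of their locations.

Begin by querying all contigs, on both strands, with the kilobase bordering each side of every gap. Reasonable starting BLASTN filters are E below 1e-10 and identity above 95% across the aligned stretch.

The crucial decision is to retain a correctly oriented hit into the gap even when the repeat's tip diverges. Most true placements may look like this. Nobody has established how long a tip can be, so inspect it; finding it beside another gap is reassuring. Keep extending, reusing repeats as needed, until you reach the opposite flank.

Next, clip the divergent tips so that the unique flanks supply those positions. Only then call a consensus, using shared sequence once.

Finish by checking lengths against gap estimates and remapping pairs. Review joins covered by fewer than about five reads, and keep similar partial-depth alternatives as possible strain variants.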